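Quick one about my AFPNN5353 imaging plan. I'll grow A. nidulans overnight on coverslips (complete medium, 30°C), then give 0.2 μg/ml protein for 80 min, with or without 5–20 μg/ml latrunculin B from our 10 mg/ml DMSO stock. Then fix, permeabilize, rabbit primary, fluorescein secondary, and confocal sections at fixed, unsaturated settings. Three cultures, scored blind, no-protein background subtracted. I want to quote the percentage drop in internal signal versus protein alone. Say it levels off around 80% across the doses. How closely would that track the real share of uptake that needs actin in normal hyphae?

The treated hyphae differ from the protein-only comparison in receiving solvent as well as latrunculin B. Diluting a 10 mg/ml stock to 5–20 μg/ml gives 0.05–0.2% DMSO, which Aspergillus normally tolerates well. To explain the result, DMSO would have to suppress uptake strongly at 0.05% and then do no more at four times that concentration. This is implausible, whereas saturation of actin disruption at roughly 13–50 μM latrunculin is reasonable. A 0.2% vehicle control would document the point but is unlikely to change the number much.

Background subtraction removes autofluorescence and nonspecific antibody binding, but not light from protein held at the surface. If blocked hyphae retain protein there, some could blur into the internal measurement. Central sections with the rim excluded should keep this small. Even if half the remaining signal were spillover, the true reduction would be about 90%, leaving the interpretation intact.

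Latrunculin also stops tip growth, so only the controls keep making new surface and cytoplasm during exposure. This can modestly alter both uptake and dilution of the signal, but 80 minutes is short relative to overnight growth, and it is unlikely to create a fivefold difference between comparable hyphal regions.

The plateau should therefore track the actin-dependent share reasonably well, as an approximate figure. It can be quoted as an approximately 80% reduction in internal immunofluorescence, indicating that roughly four-fifths of uptake under these conditions needs intact actin, directly or indirectly. The remaining 20% does not by itself establish an actin-independent route.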